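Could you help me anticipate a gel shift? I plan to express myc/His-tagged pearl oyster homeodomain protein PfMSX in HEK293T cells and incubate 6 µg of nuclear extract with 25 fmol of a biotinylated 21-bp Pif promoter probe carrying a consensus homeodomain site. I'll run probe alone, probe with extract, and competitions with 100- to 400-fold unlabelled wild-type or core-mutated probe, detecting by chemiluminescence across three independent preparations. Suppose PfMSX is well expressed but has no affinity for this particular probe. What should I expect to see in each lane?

The obvious expectation is free probe in every lane, since PfMSX cannot bind it. However, most of your 6 µg of extract is human nuclear protein. HEK293T cells express their own homeodomain factors, including HOX proteins, which recognise the same TAAT core, and chemiluminescence can reveal a small fraction of 25 fmol being bound.

Probe alone will give one fast band. Adding extract will probably give one or more shifted bands. Wild-type competitor should weaken these at 100-fold and largely remove them at 400-fold. The core mutant will spare complexes that depend on TAAT, while nonspecific complexes should respond similarly to both competitors. Three preparations would simply reproduce this, because all contain the host proteins.

Add empty-vector extract and an anti-myc supershift with an isotype control. Under your assumption, the empty-vector extract will give the same bands, and anti-myc will move none of them.

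So expect a shift, quite possibly a convincingly sequence-specific one, even though PfMSX binds nothing. Your planned lanes cannot distinguish that from real PfMSX binding.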